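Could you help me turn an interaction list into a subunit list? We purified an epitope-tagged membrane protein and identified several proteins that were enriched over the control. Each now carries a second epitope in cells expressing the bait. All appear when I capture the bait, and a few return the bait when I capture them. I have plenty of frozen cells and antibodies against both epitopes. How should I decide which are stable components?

A list limited to the proteins that return the bait could omit most of your real subunits. Members of a membrane complex can precipitate one way only, so count a reverse success in their favor and draw nothing from a failure. Here is how I would proceed.

1. Let native PAGE lead. Extract crude membranes in mild detergent, aiming for a sharp bait band, and probe for both epitopes to see which candidates run at that position.

2. Give each antibody a lane of cells without its epitope. Anti-HA, for example, can recognize a high-mass background band that makes every candidate seem to belong.

3. Lower the detergent through a dilution series, following bait and candidate together. A subunit can wash out of an otherwise intact complex, and no single concentration is safe for all complexes. Do this before rejecting or downgrading anything. Try the opposite terminus for the tag only if the band remains missing.

4. Perform the immunoprecipitations both ways with negative controls. Use roughly 1% of the input, 3–10% of the eluate to confirm capture, and all remaining eluate to look for the partner.

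5. Assign membership when co-migration is reproducible and either precipitation is specific. Mark proteins that only co-migrate as provisional, and those that still only precipitate after titration as associated.

6. Resolve uncertain assignments by knocking down a known subunit and seeing whether the candidate loses its native band or declines overall. Use denaturing blots as well as native ones, because assembly can fail while total protein holds steady. Immunodepleting the bait is a reasonable but less supported alternative.

Do not let microscopy, or a deletion that leaves migration unchanged, overrule these results. A firmly bound client may pass, and the plan cannot work if your complex disintegrates in the gel. Labs have had differing outcomes, so try an established component first.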